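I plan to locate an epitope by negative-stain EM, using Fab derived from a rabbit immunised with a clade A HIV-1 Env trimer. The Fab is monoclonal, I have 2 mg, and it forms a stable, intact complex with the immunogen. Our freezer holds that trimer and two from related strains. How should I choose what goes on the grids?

Looking at antibodies through the antigen that raised them can give an incomplete picture. With serum Fabs, a matched trimer sometimes misses responses that a related trimer shows, probably because dominant antibodies overshadow rarer ones, and perhaps because some break the trimer apart.

For one specificity to hide another, though, there must be at least two. Your tube holds just one, and it leaves its target intact, so another strain has nothing extra to uncover.

Use the immunogen alone. Incubate it with a molar excess of Fab over binding sites, purify by size exclusion, and stain. Then reconstruct the complex and dock a trimer model to identify the footprint.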